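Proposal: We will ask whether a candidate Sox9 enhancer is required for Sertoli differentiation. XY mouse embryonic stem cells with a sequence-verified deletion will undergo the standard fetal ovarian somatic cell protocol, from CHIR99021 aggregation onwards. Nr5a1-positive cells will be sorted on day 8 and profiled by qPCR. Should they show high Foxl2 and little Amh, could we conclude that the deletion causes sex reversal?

Review: Faulty editing is the obvious objection, but sequencing covers it. The real difficulty is that the assay may choose the fate before the mutation can. An inducing treatment can perhaps bias cells well after its removal, and a mutant then gets credit for what the culture did. Unedited XY cells also give high Foxl2 and little Amh in this protocol, possibly an after-effect of early WNT activation. The proposed result would therefore appear even if the enhancer did nothing.

Please use conditions in which normal cells become Sertoli-like. On day 4, add 20 μM IWR1 to inhibit WNT, and retain 20 ng/mL BMP4 and 2 ng/mL FGF9, preferably with 10% KnockOut Serum Replacement. BMP4 can stay, whatever its ovarian role in vivo. Run the parental line alongside. Only if it turns on Amh by day 8, while the deletion line fails to, would the result support a requirement for the enhancer.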